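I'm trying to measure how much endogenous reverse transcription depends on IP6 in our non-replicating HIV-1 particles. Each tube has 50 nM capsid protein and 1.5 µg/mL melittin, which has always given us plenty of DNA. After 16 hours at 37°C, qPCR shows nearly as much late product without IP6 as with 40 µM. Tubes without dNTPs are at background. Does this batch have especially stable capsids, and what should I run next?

The usual first move is to calculate how far the packaged IP6 is diluted, find that little remains, and credit the capsids. That calculation ignores the envelope. Melittin can admit nucleotides at doses too low to make synthesis depend on added IP6, possibly because residual membrane stabilizes the core. At your particle input, this is a concern below about 2.5 µg/mL.

Your no-dNTP tubes already exclude plasmid carryover, so raise the melittin next.

1. Hold particles and buffer constant, and test 1.5, 2.5, 5, 10 and 20 µg/mL, each with and without 40 µM IP6. Include no-melittin and no-dNTP controls.
2. Measure early and late DNA, and calculate late copies with IP6 divided by late copies without it. A denominator at background makes this a lower bound.
3. Adopt a dose on the ratio's high plateau that retains good supplemented yield, probably near 10 µg/mL.

If only the unsupplemented signal falls, your original result points to insufficient membrane disruption. The threshold rests on thin, qualitative evidence, so let your own curve decide.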